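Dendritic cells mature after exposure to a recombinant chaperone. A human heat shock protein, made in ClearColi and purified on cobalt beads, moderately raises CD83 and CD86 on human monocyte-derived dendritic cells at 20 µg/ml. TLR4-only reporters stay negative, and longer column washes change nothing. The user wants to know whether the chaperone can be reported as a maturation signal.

Suspect bacterial TLR2 ligands, whose activity polymyxin B resin can sharply lower even without any TLR4 signal. As a provisional recipe, rotate each milligram of chaperone with 200 µl of washed resin for 8 hours at room temperature. Remove the resin and check recovery. Assay equal doses from before and after treatment on THP-1 reporters with added CD14, TLR4 and MD2, since lines without these can underreport contamination while detecting synthetic lipopeptides well. Look for buffer-level readings at 20 µg/ml, and confirm any remaining maturation with mammalian-expressed chaperone.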